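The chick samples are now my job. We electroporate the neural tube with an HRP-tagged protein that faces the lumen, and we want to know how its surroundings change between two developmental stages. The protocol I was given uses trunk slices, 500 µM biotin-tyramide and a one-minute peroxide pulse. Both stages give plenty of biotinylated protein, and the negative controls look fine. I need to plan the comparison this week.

A rushed comparison could report maturing basement membrane as a change in luminal neighbours. This much substrate can put most biotin on matrix micrometres away while the negative controls stay clean. So I'll first image bait and biotin from lumen to basal surface, lowering substrate stepwise from 500 towards 10 µM, or shortening the pulse to 15 seconds, until their peaks overlap with usable signal. These doses are borrowed from flies, so my images must decide. Each stage gets a separate titration, repeated if I change the preparation or the bait's compartment.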